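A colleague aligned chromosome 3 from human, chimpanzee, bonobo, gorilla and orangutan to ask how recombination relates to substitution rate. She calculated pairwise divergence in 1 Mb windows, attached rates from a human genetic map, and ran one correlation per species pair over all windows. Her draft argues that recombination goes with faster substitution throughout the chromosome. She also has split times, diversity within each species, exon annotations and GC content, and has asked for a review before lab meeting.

The draft's claim could have the wrong sign for much of the chromosome. Ape chromosome ends recombine heavily and diverge roughly 5% faster, probably in part through GC-biased gene conversion. That small excess can outweigh a negative relationship elsewhere, so removing the ends may reverse the trend outright. I recommend these revisions.

First, draw divergence against position, from the youngest split to the oldest, and look for ends that lift progressively. If the fast regions lie elsewhere, trimming is inappropriate. Confirm that gene positions and broad recombination rates are reasonably conserved.

Second, and most importantly, calculate every pair's covariance twice, once with all windows and once without the outer quarter on each side. Shift the cutoff around the start of the upturn to see whether the sign holds.

Third, plot both series against split time T. With divergence d, recombination r and substitution rate k,

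Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

Only the last term accumulates, so the slope estimates 2·Cov(k, r). Her correlations obscure this because the spread of divergence also increases with time.

Fourth, compare the change with diversity–recombination covariances in the living apes. If it is far larger, bigger ancestral populations are an unlikely explanation.

Fifth, repeat the analysis with exon density, for which constraint predicts an increasingly negative covariance. Check whether exons or GC content account for the recombination trend.

Sixth, bootstrap the same genomic blocks for all pairs. The four comparisons with orangutan span one node and are nearly duplicates.

She should present whole-chromosome and interior results separately. If the interior covariance is negative and declining, substitution there is slower where recombination is higher. More efficient purifying selection would explain that, but trimming neither excludes mutation rate variation nor removes all gene conversion. Labs have reached differing results, so she should test other chromosomes before generalizing.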